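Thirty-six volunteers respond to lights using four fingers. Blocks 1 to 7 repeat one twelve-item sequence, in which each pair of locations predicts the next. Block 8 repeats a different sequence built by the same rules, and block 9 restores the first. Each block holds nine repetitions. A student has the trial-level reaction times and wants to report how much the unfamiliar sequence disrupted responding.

**1. Why does the usual score, block 8 minus the average of blocks 7 and 9, probably understate disruption?**

Volunteers begin adapting within two or three repetitions, so much of block 8 reflects adjusted performance. Readjustment early in block 9 can also raise the baseline. Both narrow the difference.

**2. What should the student calculate?**

She should fix windows beforehand, then plot median correct reaction time by repetition. For each person, initial cost is the median of block 8's trials 3 to 26 minus that of block 7's last 24 trials. Given rest or warm-up effects, block 7's matching early window becomes the baseline. Adaptation is block 8's early median minus that of its last 24 trials, less the same difference in block 7. Recovery is scored separately, and block 9's first three repetitions stay out of any baseline.

**3. Is the whole-block score still useful?**

Yes. With comparable baselines, its gap from initial cost estimates the dilution. The short windows are noisy and rest on limited gaze evidence, so whole-block scoring is preferable if block 8's curve is flat.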